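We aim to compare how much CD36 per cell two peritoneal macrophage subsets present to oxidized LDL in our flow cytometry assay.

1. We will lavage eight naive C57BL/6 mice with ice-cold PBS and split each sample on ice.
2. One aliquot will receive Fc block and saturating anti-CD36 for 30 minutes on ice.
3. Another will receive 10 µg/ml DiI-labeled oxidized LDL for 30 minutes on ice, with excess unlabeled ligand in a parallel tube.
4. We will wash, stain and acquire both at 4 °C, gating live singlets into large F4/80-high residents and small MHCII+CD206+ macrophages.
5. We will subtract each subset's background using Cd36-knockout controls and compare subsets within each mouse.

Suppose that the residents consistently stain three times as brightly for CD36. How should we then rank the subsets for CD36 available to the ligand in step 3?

The antibody and the ligand both meet intact cells for 30 minutes on ice, so I expect them to sample the same pool of CD36. That matters because macrophages also hold CD36 inside the cell. In a warm uptake assay, recycling could bring that reserve to the surface, and a subset with little surface staining might end up presenting much more receptor over time. Here everything stays cold from lavage to acquisition, which should suppress both recycling and internalization.

I then ask whether the residents could look brighter for an unrelated reason. They are large, autofluorescent and rich in Fc receptors, but Fc block and subtraction of each subset's own knockout background address those contributions. Their size could also mean that they carry more CD36 without having a higher density in the membrane. Since the aim is CD36 per cell, that would be a real part of the answer, and I would not correct for it. Saturating antibody makes brightness a reasonable measure of receptor number, while comparing within each mouse removes much of the variation between animals.

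Competition between the probes is excluded because they go into separate aliquots. Prior occupation of the receptor by oxidized lipoprotein seems unlikely to be substantial in washed or heavily diluted cells from naive mice, and nothing given suggests masking in just one subset.

That leaves the possibility that DiI fluorescence will not show the same ratio. Oxidized LDL also binds other scavenger receptors, and a large particle may engage several CD36 molecules at once. I would therefore not require exactly three times as much bound ligand. Neither effect changes how much CD36 is on offer, and the outline already has unlabeled competitor and knockout cells to distinguish specific binding and its CD36-dependent part.

I would rank the large residents above the small macrophages, with roughly three times as much surface CD36 per cell available in step 3. I am confident of the order and somewhat less sure of the exact factor. The outline supports that reading, and I would go ahead as written.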